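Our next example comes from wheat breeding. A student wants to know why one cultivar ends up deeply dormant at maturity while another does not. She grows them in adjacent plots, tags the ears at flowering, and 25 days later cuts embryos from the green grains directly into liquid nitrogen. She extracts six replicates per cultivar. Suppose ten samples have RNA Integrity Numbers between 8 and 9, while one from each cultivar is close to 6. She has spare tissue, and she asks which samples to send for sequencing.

The integrity of seed RNA reflects the seed's storage history as well as the care taken at the bench. When dormancy is removed by a few months of warm, dry storage, the integrity number can fall by around two units and remain low during early imbibition, although the seeds germinate perfectly well. In that design, a value near 6 may belong to the treatment, and enforcing the customary cutoff of 7 can throw away one side of the comparison.

Now ask where her embryos came from. They went from the growing plant into liquid nitrogen. They were never stored dry, and they had not begun to germinate. The cultivars' eventual difference in dormancy gives her no reason to expect that storage effect. Notice also that each poor sample has five good companions from the same cultivar.

So the everyday reading is the right one: two preparations probably suffered during handling. She should keep the cutoff of 7, extract those two again from spare tissue, and sequence all twelve with the standard library method once they pass.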